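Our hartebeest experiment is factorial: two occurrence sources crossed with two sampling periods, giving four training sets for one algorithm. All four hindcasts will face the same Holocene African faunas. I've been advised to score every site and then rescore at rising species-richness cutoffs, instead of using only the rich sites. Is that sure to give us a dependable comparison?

It will show whether your comparison depends on the sites retained, though it cannot promise a clear winner. In Holocene African hartebeest hindcasts, differences among training datasets persist under filtering, so expect your contrasts to hold. Specificity, the true skill statistic and AUC fall, while sensitivity and precision tend to rise, so using only rich sites buys no better discrimination.

Freeze all four predictions, score everything, and step the minimum up to five to ten species. Publish each level with its prevalence, unfiltered included, and claim the source and period effects that persist throughout.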